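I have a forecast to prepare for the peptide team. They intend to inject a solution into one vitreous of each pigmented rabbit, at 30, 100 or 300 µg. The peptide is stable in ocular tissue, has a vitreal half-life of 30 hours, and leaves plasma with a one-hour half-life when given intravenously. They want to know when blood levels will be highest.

It is tempting to join the two rates and answer five hours. But one of them only records loss from a compartment, and I would be using it as input to a different one. Whenever something pauses between compartments, input lags behind loss, and the receiving curve is lower and later.

If this peptide pauses about as long as it stays in the vitreous, plasma will peak near 45 hours. My five-hour answer would send the team looking almost two days early, and they might read the low concentrations as poor absorption.

An intermediate stage that slow is possible after intravitreal injection. Still, the evidence is limited and labs differ, with some large molecules peaking around a quarter of a vitreal half-life. I cannot choose from the numbers I have.

I will send both simulations: direct transfer, and a transit compartment at one-third, one and three times the vitreal rate, which gives peaks from roughly 25 to 73 hours. To settle it, I will request samples at 1, 3, 5, 8, 16, 24, 36, 48, 72, 90, 130 and 180 hours. Once dose proportionality is confirmed, I will fit one transit rate across all three doses, with vitreal and systemic rates fixed, and see whether it describes the shape better than direct transfer.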